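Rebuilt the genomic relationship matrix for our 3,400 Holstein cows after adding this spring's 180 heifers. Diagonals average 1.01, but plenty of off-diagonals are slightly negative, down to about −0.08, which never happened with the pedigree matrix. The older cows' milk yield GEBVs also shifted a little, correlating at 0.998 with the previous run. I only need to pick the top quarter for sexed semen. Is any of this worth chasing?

No, both are normal, and you can go ahead with the selection.

Pedigree relationships can't be negative because they measure expected sharing from founders assumed to be unrelated. Genomic relationships are centred on allele frequencies, usually those of the genotyped animals themselves, so the off-diagonals average about zero and many must fall below it. A value of −0.08 just means that two cows are less alike than an average pair in your herd. A mean diagonal of 1.01 is what you'd hope to see. Leave the negatives in, since setting them to zero distorts the matrix.

The older cows moved because adding heifers slightly changes the allele frequencies, and with them the centring and scaling of the whole matrix. Any new milk records or re-estimated variance components will have contributed too. A correlation of 0.998 means the ranking is essentially unchanged. A few cows near the cutoff will swap sides, but their merit is so similar that it costs you almost nothing.

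Rank all the candidates on the new run, without mixing in old GEBVs, because the base may have shifted. Take the top quarter of those eligible for breeding, and settle close calls on fertility, health and age. Sexed semen usually gives somewhat lower conception rates, so heifers and young cows with clean breeding histories are the best use of it. If you have an economic index available, I'd rank on that, as selecting on yield alone tends to erode fertility.

If you'd like steadier numbers next spring, save this run's SNP list and allele frequencies and reuse them, and express the GEBVs relative to a fixed group of cows.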